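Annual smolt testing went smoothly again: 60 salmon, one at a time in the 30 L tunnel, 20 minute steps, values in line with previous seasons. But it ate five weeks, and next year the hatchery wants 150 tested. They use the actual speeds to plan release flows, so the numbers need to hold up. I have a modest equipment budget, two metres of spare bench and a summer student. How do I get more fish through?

I'd add a second tunnel and shorten only the easy steps, which should get 150 done in five to six weeks.

1. Borrow or build a tunnel with the same working section. Narrower ones can cramp swimming and underestimate speeds even below the usual 10% blockage limit, so aim for your largest smolt to fill about 2% of the cross section, 5% at most. You need no oxygen equipment, which keeps it affordable. Calibrate both with one flow meter.
2. Have the student stagger runs, loading each tunnel's first fish the evening before if that matches your usual acclimation.
3. Use 5 minute steps to half the expected critical speed, then your usual 20. Shortening every step tends to inflate speeds.
4. First swim about 12 fish under both protocols, in random order, two days apart. If they differ by more than about 5%, keep the original steps.

If a second tunnel is unaffordable, run early and late shifts, since smolt performance drifts over a long season.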